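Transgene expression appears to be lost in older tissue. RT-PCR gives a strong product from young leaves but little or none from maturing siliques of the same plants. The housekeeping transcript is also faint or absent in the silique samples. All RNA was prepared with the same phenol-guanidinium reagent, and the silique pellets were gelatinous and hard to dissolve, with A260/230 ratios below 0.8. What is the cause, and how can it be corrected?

The likely cause is poor silique RNA. Because the housekeeping transcript also fails, these samples cannot show whether the transgene is expressed. Seed mucilage and other polysaccharides coprecipitate in phenol-guanidinium preparations, forming gelatinous pellets that trap salts and inhibit RT-PCR.

Extract again from 30 to 50 mg of frozen, ground siliques using CTAB buffer with 2% PVP and 2% mercaptoethanol at 65 °C. Extract twice with chloroform, precipitate overnight in 2 M LiCl at 4 °C, wash with 70% ethanol and treat with DNase. A kit designed for polysaccharide-rich tissue is a faster alternative, and LiCl precipitation may rescue existing samples.

Aim for an A260/230 above 1.8, intact rRNA bands and reliable housekeeping amplification. If amplification still fails, mix silique RNA into leaf RNA. A weakened leaf signal confirms remaining inhibitors.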